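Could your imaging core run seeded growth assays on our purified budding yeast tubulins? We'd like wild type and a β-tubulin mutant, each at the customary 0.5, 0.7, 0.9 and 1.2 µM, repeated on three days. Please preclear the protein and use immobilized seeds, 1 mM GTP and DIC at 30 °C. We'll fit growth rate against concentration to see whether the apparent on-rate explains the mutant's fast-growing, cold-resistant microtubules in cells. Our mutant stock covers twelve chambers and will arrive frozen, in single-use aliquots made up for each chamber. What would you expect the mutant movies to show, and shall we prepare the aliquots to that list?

DIC movies record the length of a seeded microtubule over time. The slope of growth rate against concentration becomes an apparent on-rate only if the tubulin pipetted into each chamber is still free in solution during the measurement. That is reasonable when a few seeds are the only places where polymer can form, and the customary range presumably achieves this for wild type.

Would it for this mutant? Fast growth and cold resistance could come from altered regulation in cells, but they also suggest tubulin that binds more tightly into the lattice. Such a protein may have a much lower critical concentration and nucleate without seeds. At 0.5 to 1.2 µM, I would therefore expect a substantial risk of movies crowded with unseeded microtubules, especially at the top of the range.

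What would that do to the fit? The extra polymer would consume free tubulin, most severely at the highest nominal concentrations. Growth would slow over time and the slope would flatten, so even a truly higher on-rate could look unchanged or reduced.

Preclearing does not prevent this, because it removes existing aggregates, while nucleation starts afresh at 30 °C. Immobilized seeds identify the right microtubules to measure but cannot protect their supply of subunits. GTP at 1 mM is ample, and repeating on three days would simply reproduce the bias.

Four concentrations on three days also use all twelve chambers, leaving nothing for a second attempt. Must the two proteins share concentrations? They need not, since slopes can be compared across different ranges provided each is linear.

Please do not make up the mutant to that list. Send twelve identical single-use aliquots, concentrated enough to reach 1.2 µM, for dilution on the day, and keep wild type as proposed. We will run the first mutant chamber at 0.5 µM, looking for unseeded polymer and slowing growth. If either appears, we will move down, provisionally to 0.1 to 0.4 µM. If it is clean, it counts as data, and we will work up your list as far as the chambers stay clean.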